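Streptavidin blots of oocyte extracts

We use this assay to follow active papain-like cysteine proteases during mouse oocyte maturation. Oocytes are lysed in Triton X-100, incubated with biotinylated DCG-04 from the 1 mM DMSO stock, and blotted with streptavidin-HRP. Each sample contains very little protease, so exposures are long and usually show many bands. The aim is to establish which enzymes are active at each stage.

1. Hydrolyse the probe just before use. The stock is an ethyl ester, which can label unrelated proteins and obscure scarce proteases.
2. Mix 1 µl stock, 8 µl water and 1 µl 100 mM NaOH. Wait one hour for the free acid to form, since longer risks epoxide damage.
3. Dilute 100-fold into extract (pH 5.5, 2 mM DTT), whose buffer absorbs the base. Label for one hour.
4. Initially, blot both forms with and without E-64 pretreatment, because evidence for better specificity is only qualitative. Count only bands that E-64 suppresses.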